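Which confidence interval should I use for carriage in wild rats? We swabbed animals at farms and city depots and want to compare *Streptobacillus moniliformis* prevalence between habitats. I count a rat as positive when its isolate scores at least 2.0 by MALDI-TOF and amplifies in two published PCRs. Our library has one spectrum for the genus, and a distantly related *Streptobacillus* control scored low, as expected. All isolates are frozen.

An interval calculated now would put a species name on what is only genus prevalence. A close sister species shares many protein peaks with *S. moniliformis* and has no entry to compete for the match, so it can score above 2.0 at only about 90% genome identity. Shared primer sites can make both PCRs agree. Your control shows only that a distant relative fails. If a sister is commoner on farms, your habitat comparison will be distorted too.

1. Relabel the positives "*Streptobacillus* sp.", with the presumptive species in a notes column. Coming from a rat does not settle the name.
2. Sequence nearly all of 16S, including the first 300 bases, and compare it with type strains. True members should be almost identical, while a 98% cutoff can admit sisters.
3. Align and concatenate *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates, and count only those inside the *S. moniliformis* cluster.
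4. For doubtful placements, calculate average nucleotide identity against the type strain in both directions, using the 95–96% boundary. Keep "sp." if no type strain matches. Biochemical cards and G+C content are no substitute.
5. For each habitat, divide rats with a confirmed isolate by rats sampled. Use Wilson intervals if animals are independent, or account for clustering by site. Report genus carriage and unresolved isolates separately.
6. Add confirmed spectra to your library for next season.

The evidence for this error is limited, and other labs have had mixed results, so your instrument may be unaffected. Find out by comparing your original calls with the sequences and checking whether the nearest relative separates by score and in a spectral dendrogram. If you cannot afford sequencing, publish the comparison as culture-detected *Streptobacillus* carriage.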